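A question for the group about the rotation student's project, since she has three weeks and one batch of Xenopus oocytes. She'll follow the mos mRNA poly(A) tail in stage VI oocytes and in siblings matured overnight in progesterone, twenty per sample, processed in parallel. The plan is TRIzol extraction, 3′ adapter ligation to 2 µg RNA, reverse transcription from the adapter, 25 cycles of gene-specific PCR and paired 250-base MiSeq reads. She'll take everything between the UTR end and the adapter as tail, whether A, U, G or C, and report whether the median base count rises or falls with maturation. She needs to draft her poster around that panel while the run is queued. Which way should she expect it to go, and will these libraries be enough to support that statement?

I expect the biology to push towards longer tails. Stored mos mRNA has a short tail, and progesterone triggers its cytoplasmic polyadenylation, typically adding several tens of bases or more. Could overnight incubation take it past the peak? The general deadenylation during maturation mainly affects messages lacking cytoplasmic polyadenylation elements. Since mos has them and normally loses its long tail after fertilisation, it should stay extended in these arrested eggs. Oocytes that fail to respond would dilute the change, but they are easy to recognise.

In extraction, TRIzol recovers short and long tails alike, and there is no oligo(dT) selection to lose the short ones. Ribosomal RNA will take up much of the adapter, but gene-specific PCR recovers mos, and twenty oocytes comfortably supply 2 µg. Priming from the adapter preserves the whole tail. Counting U, G and C might worry me if the change were tiny, but a few terminal additions should not rival the added adenosines.

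Next, PCR and clustering favour shorter molecules, and polymerase slips in long A runs. That could compress and blur the difference, but with parallel processing I see little chance of reversal. On the MiSeq, homopolymer calls deteriorate, so exact lengths will be approximate. The longest tails could also disappear during analysis if the far boundary is unreadable and the read is discarded. Even so, she is claiming only a direction, and the expected shift is large.

I would have her draft the panel as a rise in median mos tail length in this batch, and these libraries should be enough to support it. I am very confident of the direction and fairly confident of a clear result. She should pick matured oocytes by their white spot, and retain reads that end within the tail as minimum lengths.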